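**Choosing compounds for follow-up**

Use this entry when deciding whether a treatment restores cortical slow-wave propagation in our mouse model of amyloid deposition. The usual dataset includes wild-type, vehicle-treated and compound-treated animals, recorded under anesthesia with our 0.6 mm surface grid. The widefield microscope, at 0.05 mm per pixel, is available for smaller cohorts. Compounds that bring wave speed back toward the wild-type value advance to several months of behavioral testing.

Most people would first rank the groups by grid speed, trusting shared hardware and code to cancel any error. But the grid averages away small bends in a front, reducing the arrival-time gradient and raising apparent speed. A compound that fragments waves could thus pass as a rescue. High planarity and agreement among animals cannot exclude this, since the smoothing conceals the bends in every animal.

1. Image every group at full resolution. Match the anesthetic dose to the grid sessions, because dose itself alters speed.
2. Find upward transitions within steady segments, to avoid mixing states. Filter calcium signals at 0.1–5 Hz and take Hilbert-phase crossings of −π/2. For electrodes, threshold log multi-unit activity according to its amplitude distribution.
3. Cluster transitions in space and time, so each wave has its own arrival map T.
4. Compute speed, v = 1/√((∂T/∂x)² + (∂T/∂y)²), and planarity, P = ‖Σu‖/Σ‖u‖, using the phase optical-flow vectors u at the transitions. P shows how well local directions agree.
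5. Downsample the signals to 0.1, 0.2, 0.3 and 0.6 mm, repeating steps 2–4 each time. This is the essential test, and redetection matters because coarsening changes which waves are found.
6. Plot speed, planarity, wave count and interwave interval against spacing by group, to expose unequal sensitivity. Compare imaging with electrodes only at matched spacing, remembering that calcium is an indirect signal.
7. Rerun with another detector, such as local minima, because detector bias can also vary by group.
8. Advance a compound on speed only if its benefit persists toward fine spacing. Record crossing curves as a scale-dependent effect.

Without imaging, write "apparent speed at 0.6 mm" and list unresolved wave complexity as an alternative explanation. Thinning the grid further may reveal sensitivity, but a stable answer cannot exclude finer structure. The evidence for reversals is narrow and establishes no safe spacing, so generate these curves for each new treatment.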